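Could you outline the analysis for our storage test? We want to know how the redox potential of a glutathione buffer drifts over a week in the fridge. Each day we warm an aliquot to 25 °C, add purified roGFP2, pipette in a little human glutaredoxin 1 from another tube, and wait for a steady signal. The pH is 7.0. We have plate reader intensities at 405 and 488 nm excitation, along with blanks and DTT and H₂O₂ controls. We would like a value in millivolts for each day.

The usual approach assigns roGFP2 a midpoint of −280 mV, and its flaw appears when glutaredoxin is fused to the N-terminus, which can move the midpoint about 10 mV more negative. Your glutaredoxin is a separate protein. It speeds equilibration without altering the sensor, so the customary value is right for your assay.

1. Subtract the blanks and calculate each 405/488 ratio, R.
2. Take Rred from the DTT control and Rox from the H₂O₂ control. Divide the oxidized 488 nm intensity by the reduced one to get k, using wells with equal amounts of sensor.
3. Calculate the oxidized fraction as OxD = (R − Rred)/[k(Rox − R) + (R − Rred)].
4. Convert it with E = −280 + 12.85 ln[OxD/(1 − OxD)], in mV. You need no pH correction at 7.0.
5. Plot E against storage time, stating the midpoint and pH.

Readings are dependable between roughly 10% and 90% oxidation. If older aliquots approach the upper limit, repeat them with free roGFP2-iL and its midpoint of −238 mV.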